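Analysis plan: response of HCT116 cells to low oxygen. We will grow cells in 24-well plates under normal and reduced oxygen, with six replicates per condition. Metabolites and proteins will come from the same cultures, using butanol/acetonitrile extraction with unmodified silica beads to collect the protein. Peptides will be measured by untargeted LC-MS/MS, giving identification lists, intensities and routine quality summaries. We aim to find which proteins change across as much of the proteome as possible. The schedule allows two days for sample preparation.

Choice of digest. All samples will receive the rapid trypsin protocol. Although the schedule would accommodate standard trypsin overnight at room temperature, the rapid protocol identifies about 25–30% more proteins from this kind of preparation and gives better sequence coverage. That figure comes from one cell line, so we will not report it as a measured gain in our cells.

Procedure.

1. We will add 420 µL of n-butanol:acetonitrile (3:1, −20 °C) to each well and lyse the cells by scraping and pipetting.
2. We will add 80 µL of aqueous 400 nm silica beads at 10:1 beads:protein, sonicate cold for five minutes, and rest the samples on ice for five minutes.
3. We will collect the beads on a magnet and remove the extract for metabolite analysis.
4. Beads carrying 100 µg of protein will be resuspended in 100 µL of the enzyme supplier's digestion buffer with 5 mM TCEP and 20 mM chloroacetamide.
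5. Heat-stable rapid trypsin will be added at 1:25 enzyme:protein, followed by 60 minutes at 60 °C and 1,000 rpm. We will not extend this to 90 minutes, which adds nothing.
6. We will recover the supernatant, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

The enzyme, dose, buffer, temperature and time will be adopted together, because it is not known which of them produces the advantage.

Quality assessment. Our primary measures will be protein identifications, peptide identifications and sequence coverage. Missed cleavages will be recorded as a secondary measure, and we expect more than an overnight digest would leave. They are counted only among detected peptides, so selecting a digest for a low rate would favour the one that finds fewer proteins.

Decision. Our untargeted comparison can tolerate the additional missed cleavages. Both oxygen conditions will be digested by the rapid protocol before protein abundances are compared.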